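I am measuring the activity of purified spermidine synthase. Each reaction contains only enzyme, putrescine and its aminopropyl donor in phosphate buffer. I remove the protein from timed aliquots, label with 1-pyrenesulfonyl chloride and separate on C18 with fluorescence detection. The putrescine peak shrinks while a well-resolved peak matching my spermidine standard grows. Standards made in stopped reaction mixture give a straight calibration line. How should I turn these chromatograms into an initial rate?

Integrate the single spermidine peak and use your calibration line. Assigning one peak per compound becomes unsafe with this reagent when histamine is present, because its doubly labelled product can appear at three retention times, possibly through tautomerism of its imidazole ring. Your defined reaction contains no histamine and has no way to make it. Putrescine and spermidine are linear amines, and each gives one peak when fully labelled.

For every aliquot, subtract the calibration intercept from the spermidine area and divide by the slope. Correct for any dilution that the standards did not share. Since those standards were prepared in stopped reaction mixture, they already allow for its effect on the response.

Plot concentration against time and fit the early, straight portion, ideally before about a tenth of the limiting substrate is consumed. Subtract any slope seen in a control without enzyme. The remainder is your initial rate. Multiply it by the reaction volume and divide by the enzyme mass if you also want specific activity.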